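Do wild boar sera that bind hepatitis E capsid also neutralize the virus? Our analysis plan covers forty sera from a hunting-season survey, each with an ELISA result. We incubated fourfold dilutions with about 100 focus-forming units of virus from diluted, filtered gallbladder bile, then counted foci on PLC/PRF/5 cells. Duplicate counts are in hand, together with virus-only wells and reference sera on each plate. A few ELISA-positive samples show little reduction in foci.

Binding without neutralization would raise concern about a shielding membrane if the inoculum were culture supernatant. PLC/PRF/5 cells release enveloped particles even when ORF3 is knocked out, and those stocks require deoxycholate and ultrafiltration before use. This inoculum came from bile, whose natural detergents remove the envelope. Its capsids were already accessible when they met the sera, so the standard analysis applies and no stripping is needed.

We will first confirm that each plate has healthy monolayers, a graded response to the positive reference and no appreciable effect of the negative reference. We will then average duplicates, divide by the plate's virus-only mean, and fit the remaining fraction against log dilution. The titer is the reciprocal dilution at which that fraction equals 0.5.

Samples that never halve the count will be recorded as below the lowest dilution tested, including those positive by ELISA. Binding antibodies can be too scarce to neutralize or can recognize non-neutralizing sites. Finally, we will report the proportion of ELISA-positive sera that neutralize, with a confidence interval.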